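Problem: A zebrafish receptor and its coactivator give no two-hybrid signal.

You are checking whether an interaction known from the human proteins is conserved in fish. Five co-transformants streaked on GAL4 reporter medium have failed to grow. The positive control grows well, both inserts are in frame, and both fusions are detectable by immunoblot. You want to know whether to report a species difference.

Possible cause: Five colonies are too few. Genuine binding can register in as little as 5–20% of transformants, which neither blots nor strong controls expose. At 10%, five streaks all fail about 60% of the time.

Remedy: Patch 100 unpooled colonies on reporter and viability plates, and do likewise for each empty-vector control. Compare the proportions responding. A minority reproducibly above background in independent transformations indicates interaction and merits a pull-down. How widespread this behavior is remains unknown, so count the human pair as well before claiming a difference.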